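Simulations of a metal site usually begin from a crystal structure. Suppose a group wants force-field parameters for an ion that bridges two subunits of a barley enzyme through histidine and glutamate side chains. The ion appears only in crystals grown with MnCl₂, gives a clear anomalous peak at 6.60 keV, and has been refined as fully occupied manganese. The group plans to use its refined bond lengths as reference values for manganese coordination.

Those distances are useful only if they belong to manganese. Unintended zinc can share or dominate such a site despite its dependence on MnCl₂, and refinement then returns averaged bond lengths. A peak at 6.60 keV cannot exclude this. How often it happens is uncertain, so test the crystal before fitting parameters.

List candidate metals from an emission spectrum excited near 12 keV. Collect low-dose anomalous data from one crystal at 6.50 and 6.60 keV, at 9.60 and 9.70 keV for zinc, and across every other candidate's edge. From maps with matching phases and resolution, calculate A = f″(S) × site peak / mean sulfur peak, taking f″(S) as 0.8 for the lower pair and 0.4 for the upper. The rough occupancies are q(Mn) ≈ [A(6.60) − A(6.50)] / 3.4 and q(Zn) ≈ [A(9.70) − A(9.60)] / 3.4.

Proceed if adequate data show a jump for manganese alone. If zinc also jumps, report a mixed site and take reference distances from well-characterized manganese compounds instead. Without these measurements, both the assignment and the parameters remain provisional.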